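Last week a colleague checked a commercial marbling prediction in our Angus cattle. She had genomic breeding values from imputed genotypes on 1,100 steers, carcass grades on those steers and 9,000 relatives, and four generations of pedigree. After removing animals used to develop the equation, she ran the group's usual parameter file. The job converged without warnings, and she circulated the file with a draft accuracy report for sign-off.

The data preparation and two-trait pedigree REML model are sound, but the analysis needs rerunning. The file fixes the prediction's residual variance at almost zero and omits the residual covariance. This assumes a heritability of one, although imputation mistakes and misrecorded sires can leave it far lower. Convergence does not test that assumption.

First fit the prediction alone with mean, animal and residual terms. Should heritability fall clearly below one, review sample identity, parentage and imputation. Then repeat the joint fit, estimating both residual variances and their covariance, as the steers have both measurements. Use univariate starting variances and small covariances, with at least 5% of the prediction's variance in its residual. Recalculate accuracy as the additive genetic correlation.

The draft could be wrong either way. At a heritability of 0.64, misplaced noise should remove about a fifth of the correlation, while an ignored positive residual covariance should add to it. Both expectations are theoretical, so show the original fit for comparison. Unless the residual settles at zero, report the new accuracy, with the prediction's heritability and both standard errors.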